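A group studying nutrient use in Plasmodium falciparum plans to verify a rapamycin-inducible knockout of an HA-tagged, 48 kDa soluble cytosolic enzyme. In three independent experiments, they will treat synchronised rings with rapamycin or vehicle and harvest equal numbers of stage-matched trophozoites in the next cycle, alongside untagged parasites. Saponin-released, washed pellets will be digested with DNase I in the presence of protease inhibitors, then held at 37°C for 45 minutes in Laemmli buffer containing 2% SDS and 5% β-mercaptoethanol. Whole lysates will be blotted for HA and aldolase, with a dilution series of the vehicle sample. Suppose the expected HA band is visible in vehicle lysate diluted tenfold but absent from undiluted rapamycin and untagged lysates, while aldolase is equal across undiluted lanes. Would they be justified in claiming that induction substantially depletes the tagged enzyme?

An absent band means only as much as the blot's sensitivity allows, and here the dilution series supplies that limit. If a tenth of the vehicle sample is visible while undiluted rapamycin sample is not, the induced lysate contains less than roughly a tenth as much tagged protein. The empty untagged lane establishes that the band depends on the tag.

Could the enzyme be present in the induced parasites yet fail to reach its place on the blot? Incubation at 37°C is gentler than boiling, but 45 minutes in 2% SDS with reducing agent should readily dissolve a soluble 48 kDa protein, and the vehicle band shows that it does. They load whole lysates, so no insoluble fraction is thrown away after lysis. Saponin opens the red cell and vacuole membranes while largely sparing the parasite's plasma membrane. If knockout parasites were unusually fragile and leaked cytosol during washing, I would expect them to lose aldolase too. Degradation during the DNase step would have to overcome the inhibitors, remove nearly all the enzyme only in induced samples and spare aldolase, in three separate experiments. I find that implausible.

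Losing a metabolic enzyme could also delay or kill parasites, leaving a sample that simply expresses less of it. Equal numbers of stage-matched trophozoites, supported by equal aldolase, answer that concern. Aldolase is abundant enough that its signal might conceal a modest loading difference, but a tenfold error in counted samples is very unlikely. Harvesting in the next cycle gives existing protein time to turn over and be diluted by growth, so a large fall is what successful excision should produce.

The antibody follows only HA, so the blot cannot exclude an untagged remnant or establish that all catalytic activity has gone. Their claim concerns depletion of the tagged enzyme and needs neither point.

I think they would be well justified, without further controls, in reporting substantial depletion, amounting to roughly 90% or more in trophozoites of the cycle after induction.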